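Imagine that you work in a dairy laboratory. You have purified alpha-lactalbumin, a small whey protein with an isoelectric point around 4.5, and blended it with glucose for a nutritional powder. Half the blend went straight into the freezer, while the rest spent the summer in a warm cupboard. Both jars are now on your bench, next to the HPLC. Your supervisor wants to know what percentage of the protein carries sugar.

A boronate column will catch the glycated molecules. Now, protein and ligand are both negative, so instinct says to screen those charges with the traditional 250 mM ammonium acetate, perhaps plus magnesium. But then unglycated protein can stick, and you count it as glycated. Perhaps the repulsion was keeping it off, although that explanation is untested.

So remove free sugar by size exclusion, and begin with just 100 mM ammonium acetate at pH 8.6. That can still catch most of what you want. Run both jars at several salt levels, driving the freezer sample's binding as low as repeatability permits. Release the protein with 400 mM sorbitol, and make sure that more releases nothing extra. Your apparent glycation is the bound area over bound plus unbound area, blank-corrected at 280 nm. State it for both jars.

These numbers come from one fungal enzyme, so let mass spectrometry judge them. Is much protein with an added 162 Da escaping? Only then consider more salt. Is unglycated, heat-altered protein binding? Subtracting the freezer value won't fix that.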